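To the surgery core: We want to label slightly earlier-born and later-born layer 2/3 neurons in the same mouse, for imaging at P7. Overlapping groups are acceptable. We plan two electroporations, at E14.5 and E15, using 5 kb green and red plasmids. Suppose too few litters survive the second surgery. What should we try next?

Reply: Your targets differ in position as well as age, and you deliver from one side. Molecules driven electrically into a porous material travel different distances according to size, so one delivery could distinguish near cells from far ones.

The embryonic cortex probably behaves this way, with older cells lying farther from the ventricle. Simply combining your equally sized plasmids would label the same neurons and lose the age distinction.

Instead, lengthen the red plasmid to, say, 12 kb and deliver both at E14.5. Contrary to the dilution argument, the larger favors later-born, superficial neurons, while the smaller also labels an earlier-born, deeper fringe. For equal molarity, use 1 µg/µL green and 2.4 µg/µL red, checking supercoiling on an uncut gel. Expect overlapping bands with means a few tens of micrometers apart. No formula predicts the gap, so pilot the pair and compare distances from the pia within each brain.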